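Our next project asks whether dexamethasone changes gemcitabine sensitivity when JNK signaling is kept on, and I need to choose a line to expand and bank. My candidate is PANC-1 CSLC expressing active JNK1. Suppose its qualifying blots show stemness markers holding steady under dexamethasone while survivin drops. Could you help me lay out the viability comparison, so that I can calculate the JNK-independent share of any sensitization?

In these cells, survivin depends mainly on JNK2, whereas Sox2 and E-cadherin depend mainly on JNK1. Active JNK1 protects the stemness markers from dexamethasone and leaves survivin falling. Your calculation would therefore count any sensitization caused by lost JNK2 activity as JNK-independent.

Before banking, transfect parental cells with JNK1 siRNA, JNK2 siRNA or a nontargeting control. Blot both isoforms, Sox2, E-cadherin and survivin, so that each isoform has its own readout for qualifying your lines. Expect survivin to track JNK2.

The first thing to try next is active JNK2 during six days of 1 μM dexamethasone. Whether that restores survivin is unsettled, because the steroid works through MKP-1, which also dephosphorylates ERK and p38.

For viability, run gemcitabine dose curves with and without dexamethasone in each line, and compare the steroid-induced shifts. Describe the shift remaining in your present candidate as "not prevented by active JNK1." Build the comparison around four lines, carrying empty vector, active JNK1, active JNK2 and both constructs, and bank them as a set.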